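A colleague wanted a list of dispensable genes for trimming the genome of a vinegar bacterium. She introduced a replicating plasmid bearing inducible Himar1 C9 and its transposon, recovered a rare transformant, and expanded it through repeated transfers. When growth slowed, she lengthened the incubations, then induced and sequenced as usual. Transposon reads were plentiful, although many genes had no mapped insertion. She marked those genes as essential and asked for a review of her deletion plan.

The essential-gene calls are premature, because a sparse library also leaves genes empty. Retained plasmid may account for most reads, so she should first count unique transposon-chromosome junctions.

The larger concern is the slowing culture. Leaky C9 may have destroyed donors and killed cells throughout expansion. That explanation is unproven, so she should passage fresh transformants under selection with empty-vector, transposon-only and transposase-only controls.

Her donor needs the highest activity that remains stable through production. C9 deserves the first attempt when a temperature-sensitive plasmid needs only brief expansion. Given her decline, she should rebuild with E137K alone and regulate it with both a promoter and a riboswitch. This design withstands passage and generates insertions in Chlamydia, but must pass the same full-length test in her organism. Continued decline would call for a weaker enzyme or less translation.

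She should then induce larger cultures from independent transformants, sequence uninduced samples to reveal pre-existing clones, and pool inductions until unique sites plateau at sufficient depth. Only then should empty genes guide her deletion plan.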